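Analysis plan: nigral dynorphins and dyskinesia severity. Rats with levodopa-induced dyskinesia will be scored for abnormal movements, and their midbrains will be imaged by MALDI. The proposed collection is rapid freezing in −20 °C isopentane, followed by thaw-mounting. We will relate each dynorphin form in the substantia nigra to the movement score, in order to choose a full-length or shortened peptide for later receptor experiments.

Collection will be amended so that each fresh brain is heat-stabilized at 95 °C, starting one minute after decapitation, before storage at −80 °C. With the proposed freezing, many intact peptides, dynorphins among them, give a half to a sixth of their stabilized signal, and fragments are roughly two to ten times stronger. If peptidases acting after death are responsible, as seems likely, a shortened dynorphin could be selected largely on material that formed after the behavior was scored.

Sections of 12 µm will be washed for 35 seconds in 45 mL of chloroform and coated with 25 mg/mL 2,5-dihydroxybenzoic acid in 50% acetonitrile with 0.2% trifluoroacetic acid. We will image at 150 µm, where maps can tolerate the slight compression and small voids that heating sometimes leaves.

For each animal, we will average each peptide's nigral intensity and report the ratio of dynorphin A(2–8) to A(1–8). Intensities will then be regressed on movement score across animals. Only brains heated before freezing will count toward the choice of peptide.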